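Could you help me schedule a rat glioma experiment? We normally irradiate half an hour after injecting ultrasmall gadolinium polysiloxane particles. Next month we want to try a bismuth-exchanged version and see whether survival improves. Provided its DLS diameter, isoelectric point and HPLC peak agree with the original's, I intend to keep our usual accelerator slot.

Your half hour belongs to the particle as it was before metal exchange. In mice with subcutaneous tumors, an exchanged polysiloxane particle can pass those three comparisons and still circulate longer, remaining in tumor for a day when its parent leaves within hours. Rat glioma lies outside that evidence, so regard your new particle's kinetics as unknown.

Start with about three rats per formulation, dosed intravenously at equal mass. Draw blood shortly afterward and at 1, 4 and 24 hours, digest it, and measure gadolinium and bismuth by ICP-MS. Matching curves let you keep the half hour once you have confirmed tumor uptake at that time.

Budget for the curves to separate, in which case you should map metal in the glioma and surrounding brain over time, because heavy elements raise the dose in healthy irradiated tissue too. Brief tumor uptake calls for irradiation at its peak. For lasting uptake, move your slot to when blood has cleared and the glioma is still loaded, starting from 24 hours.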